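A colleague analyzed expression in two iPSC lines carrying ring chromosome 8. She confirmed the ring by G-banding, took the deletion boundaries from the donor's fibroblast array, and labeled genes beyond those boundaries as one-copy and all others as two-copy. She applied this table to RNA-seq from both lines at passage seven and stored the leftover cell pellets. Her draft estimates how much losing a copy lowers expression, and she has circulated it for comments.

Run SNP copy-number arrays on both leftover pellets, and rebuild the table separately for each line. The draft assumes that a visible ring is an unchanged ring. In iPSCs, however, rings can lose extensive material even when the fibroblasts are stable and every spread looks as expected. The two-copy group could therefore contain many one-copy genes, which would shrink the apparent effect.

For each segment, calculate C = 2 × 2^L from its log2 ratio L, using regions of known dosage to assess noise and compression. Keep genes in the comparison only if C is consistent with one or two. Handle duplications separately, and omit or continuously model fractional values.

Inspect the genotypes as well. Two copies without heterozygosity across chromosome 8 indicate isodisomy, in which case even the supposedly deleted genes have two copies. Look for acquired trisomies, including 12 and 17. If banding disagrees, follow the array, which samples the whole culture as the RNA does.

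The original labels may prove correct. No dependable failure rate is available, and these pellets are the way to find out.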